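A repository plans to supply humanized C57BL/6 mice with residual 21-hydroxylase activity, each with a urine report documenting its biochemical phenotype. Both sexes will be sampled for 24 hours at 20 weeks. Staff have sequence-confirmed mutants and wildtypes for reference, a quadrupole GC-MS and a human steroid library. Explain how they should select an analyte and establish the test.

Model answer: Misassigned reference animals would spoil any test, but sequencing has dealt with that. The weaker link is that the available knowledge of metabolites belongs to a different species. An enzyme defect determines what accumulates, while the rest of the body determines the form in which it is excreted. The same defect can thus leave different traces in different animals.

These mice accumulate progesterone and hydroxylate it extensively. Candidates inferred from human metabolism carry too few hydroxyls, so staff could overlook the informative peak and report affected animals as biochemically normal.

The analyte known to distinguish genotypes in both sexes is tetrahydroprogesterone with three further hydroxyls, whose likely positions are 6, 11 and 16. Tetrahydrocorticosterone offers support in females alone, as neither male genotype excretes a detectable amount.

Staff should compare full scans within each sex, retaining peaks absent from the library. Methyloxime-trimethylsilyl derivatization adds 29 for the single ketone and 72 for each of four hydroxyls, taking mass 366 to a predicted 683. Because tetrahydrocortisol has the same formula, identification also needs the whole spectrum and retention index. Diagnostic accuracy is unknown, so they should set separate male and female cutoffs and test them in independent genotyped mice before issuing reports.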